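Three chains of the blood protein ANGPTL3 must join to inhibit their target enzyme. Serum seems to hold mostly lone chains, yet conventional antibody tests respond to both forms, and so exaggerate the supply of working inhibitor.

Calcium chloride added to a mild seaweed extract gives a pellet customarily called alginate. Other polysaccharides settle with it, and its weight can far exceed the alginate present. Each measurement is less selective than the label put on it.

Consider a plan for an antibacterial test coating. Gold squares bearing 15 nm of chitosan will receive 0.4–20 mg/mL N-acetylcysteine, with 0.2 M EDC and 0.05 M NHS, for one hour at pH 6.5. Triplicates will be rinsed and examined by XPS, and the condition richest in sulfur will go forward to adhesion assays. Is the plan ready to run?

The selection rule treats an elemental total as one chemical species, so every other species adds to the score. Here thiol attached to gold is counted with the graft, as lone chains are counted with active protein and foreign sugars with alginate. The winning square could carry little modified chitosan.

This system adds a complication: surplus thiol apparently strips the adsorbed film while binding the metal. A leap in sulfur can thus indicate a failing coating, which better accounting cannot rescue.

The plan needs an integrity screen before any ranking. Add a buffer-only control, measure dry thickness by ellipsometry, and quantify gold. Discard conditions showing thinning and rising gold, which appear before gold-bound sulfur can be seen, and any showing that sulfur at 162 eV. Then select the lowest concentration at which sulfur in the 164 eV component plateaus, treating 4 mg/mL as a provisional guide.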